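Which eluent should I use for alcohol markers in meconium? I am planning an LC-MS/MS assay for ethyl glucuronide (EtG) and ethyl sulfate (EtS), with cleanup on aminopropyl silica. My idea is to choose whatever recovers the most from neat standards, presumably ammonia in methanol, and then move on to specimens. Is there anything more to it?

Yes, because neat standards cannot show what else comes off the cartridge. Ammonia in methanol will look excellent in your test, yet it leaves big interferences once meconium is present.

Use three stages after loading, rinsing with methanol and drying. For a 100 mg bed, each solvent portion is 1 mL.

First, collect EtS with ammonium hydroxide (25%) and acetonitrile at 5:95. Working experience is that both EtG and the impurities stay put. Second, flush the impurities to waste with 1% formic acid in methanol, follow with methanol, and dry for 3 minutes. Third, collect EtG in a new vial with 3% formic acid in methanol. Don't substitute one shot of 5% acid, which releases EtG and impurities together. Dry down the two fractions individually before combining them.

With the lipid steps included, this recovers roughly nine tenths or more on CHROMABOND NH2. Another sorbent needs a spiked-meconium comparison with every fraction assayed. So keep the initial hexane extraction and hexane/dichloromethane cartridge pass, elute in stages, and calibrate in meconium, since matrix effects above 20% remain possible.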